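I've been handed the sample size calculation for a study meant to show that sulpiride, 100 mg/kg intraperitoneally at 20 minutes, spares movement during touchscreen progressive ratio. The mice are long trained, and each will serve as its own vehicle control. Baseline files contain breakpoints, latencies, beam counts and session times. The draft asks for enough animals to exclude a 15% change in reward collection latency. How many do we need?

Differences between fast and slow mice would be most people's concern, but comparing each animal with itself largely removes those.

Before calculating anything, I notice that a claim about movement in general rests on one thoroughly learned movement. Learned, prompted actions can be insensitive to dopamine antagonism that already damps free activity, probably as a result of all that repetition. The run to the magazine is one of them. More mice might just give me a tighter interval around a barely changed latency, and we could announce with confidence that movement was spared when it wasn't.

With this regimen I should expect beam-break rates to fall by a quarter or so while breakpoint and latencies stay put. They need their own prediction and their own calculation. I'll turn the baseline counts into rates using session times, estimate within-mouse variability separately for front and rear, and apply the 15% margin to whichever is noisier. That sets the number of mice. I'll also reword the aim to ask whether movement changes, and specify that lower rates at both ends count against sparing, whatever the latency shows.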